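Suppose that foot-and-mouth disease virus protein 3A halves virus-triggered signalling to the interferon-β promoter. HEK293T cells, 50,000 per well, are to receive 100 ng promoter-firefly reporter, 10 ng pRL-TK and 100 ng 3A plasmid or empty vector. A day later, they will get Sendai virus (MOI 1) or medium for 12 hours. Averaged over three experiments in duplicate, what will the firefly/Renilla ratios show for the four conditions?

Let's start with what makes the light. Firefly tracks interferon-β promoter activity, while Renilla tracks transfection and general expression. Sendai virus activates RIG-I signalling in HEK293T cells, and 12 hours is enough for firefly to accumulate well above its low baseline.

Could 3A lower the signal simply by stressing cells or competing for expression machinery? It is a membrane-associated protein, so some burden is possible. However, both luciferases would suffer, and the ratio would largely cancel the loss. To mimic a halving, firefly would have to fall twice as far as Renilla, which is unlikely with 100 ng of plasmid and matched total DNA. If 3A had no effect on the pathway, we would expect two similar infected ratios, even if the raw counts dipped.

Could infection itself shift Renilla? It might do so modestly, but both infected groups would share that shift, preserving their comparison.

Setting uninfected empty vector to 1, we should therefore see uninfected 3A near 1 or slightly below, infected empty vector strongly induced, and infected 3A at about half that induced value. The induction depends on the Sendai stock, but is roughly tens of fold or more, so an illustrative pattern would be 1, 1, 50 and 25.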